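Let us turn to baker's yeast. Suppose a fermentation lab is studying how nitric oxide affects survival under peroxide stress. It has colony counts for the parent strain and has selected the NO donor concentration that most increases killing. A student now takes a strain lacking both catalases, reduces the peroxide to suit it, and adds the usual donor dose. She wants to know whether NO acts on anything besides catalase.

If she saw no extra killing and declared catalase the only target, she could be mistaking two opposing effects for none.

Consider how this happens in E. coli. A little NO stops respiration, promoting iron reduction and Fenton damage. That effect is then saturated. Further NO inhibits catalase, but it also protects against peroxide. Remove catalase, and the high dose loses its advantage while keeping its protection. Thus 0.06 mM DEA NONOate can reveal sensitization that 0.6 mM hides.

Our student should titrate both agents again, taking the donor downward. She can find the lowest dose that stops oxygen consumption, test up to fivefold above it, and retain her usual dose for comparison. She should cross these with peroxide levels around the one that just halts growth, including each agent alone.

From the surviving fractions, she calculates I = log10[S(both) / (S(donor) × S(H2O2))]. Reproducibly negative values indicate remaining sensitization.

The evidence comes from one bacterial background and medium. Expect this reversal in yeast only if NO also protects it, which positive values would reveal.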